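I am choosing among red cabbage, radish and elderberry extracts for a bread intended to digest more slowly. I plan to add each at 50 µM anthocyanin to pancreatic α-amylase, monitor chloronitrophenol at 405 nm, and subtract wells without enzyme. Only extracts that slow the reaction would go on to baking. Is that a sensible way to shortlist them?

Add a second measurement before you drop anything. Black carrot preparations can show no slowing in this assay, or even a speedup, while inhibiting at a higher dose when heat is measured. An optical effect seems to mask their activity. Your plants could behave differently, and a negative may be real. Purified blackcurrant anthocyanins, for instance, do show their inhibition by absorbance.

Since laboratories report differing outcomes, examine your own extracts by reading 0–35 µM chloronitrophenol alone and with each at 50 µM, holding pH constant.

However those curves turn out, put any extract with an unchanged or increased rate through isothermal titration calorimetry. Fill the cell with roughly 1 mM substrate at 37 °C, with or without a verified 100 µM of anthocyanin. Deliver enzyme in one injection to roughly 5 nM and record until the signal settles at baseline. Inhibition makes the trace start lower and last longer.

For the shortlist, run all three that way beside equally concentrated cyanidin-3-glucoside, and bake with those that inhibit most at that dose.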